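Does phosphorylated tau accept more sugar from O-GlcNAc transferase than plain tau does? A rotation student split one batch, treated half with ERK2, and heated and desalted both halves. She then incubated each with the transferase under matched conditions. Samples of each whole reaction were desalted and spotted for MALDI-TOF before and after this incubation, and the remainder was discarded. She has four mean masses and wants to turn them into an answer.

Start with one molecule. If bare tau has mass M0, a molecule with p phosphates and g sugars weighs M0 + 80p + 203g daltons. Assuming the forms ionize similarly, the mean mass follows the same expression with mean counts.

The transferase leaves p unchanged, so subtracting the earlier measurement cancels both M0 and the phosphate term:

Mean g = (mean mass after − mean mass before)/203.

Dividing g for phosphorylated tau by g for plain tau gives the effect of prior phosphorylation.

Reaction order becomes a problem when the aim is a stock of highly glycosylated protein. Final occupancy then equals the crude occupancy plus whatever is gained by selecting C8 fractions. That gain is undetectable for phosphorylated tau, probably because its many phosphoforms hide the sugar's small retention shift. Such stocks should be glycosylated and enriched before they meet the kinase.

Here, whole reactions were measured, and crude occupancy is exactly the quantity wanted. No selection term enters, and her question requires phosphorylation to come first. She should calculate the ratio as it stands and repeat the reactions to estimate its uncertainty.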